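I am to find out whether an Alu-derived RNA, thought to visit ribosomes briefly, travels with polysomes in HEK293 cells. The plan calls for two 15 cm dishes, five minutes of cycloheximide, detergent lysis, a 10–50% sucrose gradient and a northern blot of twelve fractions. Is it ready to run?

A brief contact would have to last through hours of separation. Partners that let go during a purification seldom meet again, so the weakest associations vanish first. That is possibly why weakly binding antibody fragments go missing from electron micrographs of purified influenza antigen complexes.

Cycloheximide holds ribosomes on their messages, but nothing holds my RNA. I could get a beautiful trace and wrongly call the RNA free.

So I'll fix the cells first, and harder than polysome protocols usually do, since retention can take about 2% formaldehyde for 10 minutes at room temperature. After quenching with glycine, I'll lyse with five 10-second bursts of sonication on ice, which fixed polysomes survive. I'll pilot 0, 0.5, 1, 2 and 3%, accept broader peaks, and stop where the RNA's share at 40S and heavier levels off, or just before lysis fails.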